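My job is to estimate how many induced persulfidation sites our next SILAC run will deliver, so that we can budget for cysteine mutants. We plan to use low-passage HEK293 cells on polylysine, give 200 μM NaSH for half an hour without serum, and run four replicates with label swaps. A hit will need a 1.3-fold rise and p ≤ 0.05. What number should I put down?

Before counting, I should trace the route from bottle to product. There is a step in it that we don't supply, and we allow little time for it. Whenever a treatment relies on the cells to finish the chemistry, the amount added says little about the amount made.

For us that step is oxidation, since sulfide won't modify a reduced thiol unaided. It is probably one reason why this very pulse can leave HEK293 sites essentially unmoved. With hundreds of peptides tested, a few could cross our threshold by chance, and we would spend the budget mutating them.

So my estimate is possibly none. I can't be sure, because other labs do get higher total persulfidation from sulfide salts, in different cells over 1 to 24 hours. Whether time, cell type or assay explains that is untested, so I need our own answer.

I'll ask for a pilot with vehicle, NaSH and 200 μM Na₂S₄, each for 30 minutes. The polysulfide should lift most sites, provided I normalize to non-cysteine input peptides and don't center the eluate. If both donors look flat, I'll troubleshoot the assay. If only NaSH does, I'll distrust any stray hits that fail multiple-testing correction, and propose choosing our mutants from the polysulfide map.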